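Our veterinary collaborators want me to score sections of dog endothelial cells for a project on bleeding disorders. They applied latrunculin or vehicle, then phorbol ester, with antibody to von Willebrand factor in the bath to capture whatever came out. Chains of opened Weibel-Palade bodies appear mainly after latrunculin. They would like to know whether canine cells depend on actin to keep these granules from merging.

I cannot separate latrunculin from latrunculin plus antibody here. Losing actin can hold granules open for minutes without extra cumulative fusion. The big increase comes when antibody also traps the cargo, probably stalling clathrin-mediated retrieval, so quiet vehicle samples prove little. I will request both treatments with and without bath antibody, gold-labelled after fixation without permeabilisation. For each I will score the fraction of fused granules touching another, then judge latrunculin from the antibody-free pair. The evidence comes from other cells and another drug, so comparing the two drug effects will check whether it applies.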